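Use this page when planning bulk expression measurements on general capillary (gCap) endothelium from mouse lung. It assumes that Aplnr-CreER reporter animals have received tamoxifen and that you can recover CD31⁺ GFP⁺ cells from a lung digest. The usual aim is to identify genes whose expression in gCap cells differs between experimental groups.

1. Record this population as gCap-enriched. A few percent of labeled cells in tissue are arterial or venous, imaging may miss others, and sort purity is unknown.
2. Do not accept Gpihbp1 as proof of purity, because labeled venules share it.
3. Decide whether carryover could change your conclusion, since varying cell proportions can resemble regulation. If it could not, the reporter suffices.
4. Otherwise, test CD157⁻ Kit-high gating. These markers remain candidates, so require independent evidence: in young mice, Slc6a2, Amigo2 and Gja5 should drop relative to the parent population.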